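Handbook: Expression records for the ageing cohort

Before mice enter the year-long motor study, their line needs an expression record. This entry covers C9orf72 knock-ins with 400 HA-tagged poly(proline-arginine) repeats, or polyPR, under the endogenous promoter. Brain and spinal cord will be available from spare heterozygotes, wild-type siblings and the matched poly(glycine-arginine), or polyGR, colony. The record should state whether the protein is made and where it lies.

A stained image arises from antibody binding strong enough to see, so it depends on more than expression. In this design, polyPR can give no HA or PR staining even though it is present and motor neurons are later lost. The reason remains open.

1. Divide each animal's tissue before fixation, so that lysate and sections can be compared directly.
2. Denature the unfixed share by homogenizing in RIPA with 2% SDS and inhibitors. Sonicate and spin at 13,000g for 20 minutes at room temperature to clear debris.
3. Run a Meso Scale Discovery sandwich immunoassay with PR32B3 at 2 µg/ml on both sides, since this can detect polyPR in these mice. Wild-type and polyGR lysates establish background and specificity.
4. Stain with 3F10 and PR32B3 at 1:100 each. Use wild-type, polyGR and ideally aggregate-bearing sections to expose faulty staining.
5. If neither method detects protein, examine transcript, repeat integrity and assay sensitivity, because the test may be at fault.
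6. Record any specific staining and its location. When lysate alone is positive, enter "expressed, localization unknown" and start the motor study.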